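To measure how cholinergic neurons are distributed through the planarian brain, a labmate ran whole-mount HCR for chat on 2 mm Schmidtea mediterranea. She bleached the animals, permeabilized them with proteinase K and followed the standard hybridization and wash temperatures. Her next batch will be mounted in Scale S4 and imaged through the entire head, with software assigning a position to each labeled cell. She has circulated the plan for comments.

A labeled cell deep in a stack can be segmented only if it is bright enough to stand out, so getting probes to it is just half the task. Proteinase K handles that half while adding little brightness. She should swap it for DEEP-Clear S1, applied after bleaching for 30 minutes at 37°C and washed out with 5× SSC containing 0.1% Triton X-100. This makes cells markedly brighter and more evenly labeled at depth, and combining the two treatments is no better.

Two later steps also need changing. Her probe washes should be four half-hour changes of HCR wash buffer at about 23°C, which yields about threefold more signal than 37°C. She must also drop Scale S4, since it eliminates HCR fluorescence. ProLong Glass or 80% glycerol will serve.

Gentler washing calls for a no-probe control and a biological negative, such as tissue known not to express chat. Few transcripts have been tried this way, so she should examine single planes deep in the brain and verify the software's counts there by eye.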